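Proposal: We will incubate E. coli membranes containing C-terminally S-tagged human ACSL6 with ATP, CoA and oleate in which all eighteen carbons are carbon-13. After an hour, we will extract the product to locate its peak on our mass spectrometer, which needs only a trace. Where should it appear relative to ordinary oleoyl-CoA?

Review: A tagged reagent invites caution, since attachments can change what their carriers touch. A capture tag on an RNA-binding probe, for instance, can raise background, probably by sticking to RNA itself. On ACSL6, a short C-terminal tag can lower activity about tenfold relative to an N-terminal one, probably by hindering domain closure. Reports vary, so anyone seeking native rates should check against untagged enzyme.

Your question, however, concerns the product's mass. A slowed enzyme still makes the same molecule, and a trace is enough. Use the construct as planned, and look about 18 daltons above ordinary oleoyl-CoA, a shift of 18 in m/z for singly charged ions or 9 for doubly charged ones.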